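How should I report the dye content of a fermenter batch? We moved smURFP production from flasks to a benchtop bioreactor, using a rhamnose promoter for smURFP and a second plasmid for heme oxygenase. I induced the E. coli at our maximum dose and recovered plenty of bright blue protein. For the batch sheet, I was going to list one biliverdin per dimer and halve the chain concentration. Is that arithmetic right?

That ratio isn't fixed. Both sites can fill, yet strong induction can leave most chains empty, probably by outrunning biliverdin production. Brightness won't reveal this. Run denaturing intact-protein LC-MS, sum across both forms' elution and deconvolute. Loaded (holo) chains are about 583 Da heavier than empty (apo) ones. Assuming similar ionization, calculate f = holo/(apo + holo) and report 2f chromophores per dimer. If loading is low, try tenfold less rhamnose and remeasure, choosing by occupancy as well as yield. The evidence comes from arabinose induction, so your system needs its own titration.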